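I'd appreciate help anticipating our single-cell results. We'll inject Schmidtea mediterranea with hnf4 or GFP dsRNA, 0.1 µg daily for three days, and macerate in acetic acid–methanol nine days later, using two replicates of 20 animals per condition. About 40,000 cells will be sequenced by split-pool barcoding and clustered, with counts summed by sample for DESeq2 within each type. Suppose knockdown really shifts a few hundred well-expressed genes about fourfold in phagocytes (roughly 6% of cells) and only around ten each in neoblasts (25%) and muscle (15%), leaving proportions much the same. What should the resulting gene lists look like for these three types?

Summing counts by sample turns each cell type into a small bulk experiment, whose power depends on counts, replicate agreement and effect size. Each sample should contribute roughly 600 phagocytes, 1,500 muscle cells and 2,500 neoblasts. Could the larger clusters yield longer lists simply through greater power? That would matter for subtle changes or scarce transcripts, but 600 cells should give well-expressed genes tens to hundreds of counts, enough to detect fourfold shifts with two reasonably consistent replicates. The larger clusters also have few real changes to find.

Expect phagocytes to have by far the longest list, recovering most of their few hundred genes, with around ten each in neoblasts and muscle.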